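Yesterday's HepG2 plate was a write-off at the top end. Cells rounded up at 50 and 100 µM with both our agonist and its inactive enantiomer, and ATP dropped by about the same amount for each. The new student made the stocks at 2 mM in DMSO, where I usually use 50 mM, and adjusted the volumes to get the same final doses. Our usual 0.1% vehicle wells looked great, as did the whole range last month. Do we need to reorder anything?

Probably not, because this looks like DMSO toxicity. From a 2 mM stock, 50 and 100 µM mean 2.5% and 5% DMSO, compared with 0.1% and 0.2% from your usual stock. That is enough to harm HepG2 cells and explains why both enantiomers behaved alike. Your 0.1% vehicle wells wouldn't have revealed it.

For the repeat:

1. Remake both stocks at 50 mM, or use last month's aliquots if stored properly. You only need to order if you've run out of both those and powder.
2. Do the serial dilutions in DMSO, then dilute each 1:500 into medium, so every well, including vehicle, gets 0.2%.
3. Add a few wells with 2.5% and 5% DMSO alone. Similar rounding and ATP loss would confirm the cause.

If the compounds still kill at 0.2% DMSO, check the weighing and calculations, look for precipitate, and compare with an old aliquot before replacing anything.

I'd rerun the whole curve, since even 10 µM contained 0.5% DMSO. Keep the 2 mM stocks for doses up to 4 µM, and add the stock concentration and DMSO limit to the protocol, as it's an easy thing for someone new to miss.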